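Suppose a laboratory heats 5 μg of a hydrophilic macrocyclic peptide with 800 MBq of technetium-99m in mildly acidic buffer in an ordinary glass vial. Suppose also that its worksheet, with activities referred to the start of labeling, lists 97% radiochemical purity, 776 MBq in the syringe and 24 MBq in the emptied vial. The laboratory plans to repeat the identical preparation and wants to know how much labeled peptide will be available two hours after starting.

The emptied vial holds just 24 of 800 MBq, or 3%, and that settles how to calculate the supply.

Starting activity ends up either in the withdrawn liquid or in the vessel. Purity describes the liquid alone, so usable activity is the product of starting activity, fraction withdrawn, purity and fraction surviving decay.

The familiar shortcut treats the fraction withdrawn as nearly one. It can fail badly in heated, mildly acidic technetium labelings of a few micrograms of peptide, where ordinary glass sometimes keeps over four fifths. Here, however, the fraction is 776/800 = 0.97, for the very peptide, mass and procedure to be used. Syringe and vial together account for all the activity.

With a six-hour half-life, the fraction surviving two hours is 2^(−2/6), or about 0.79. Therefore:

Usable activity = 800 × 0.97 × 0.97 × 0.79, or roughly 600 MBq.

The shortcut comes within about 3% of this, leaving almost nothing for silanized glass or extra carrier to recover. Keep the ordinary vial and the 5 μg, and plan on about 600 MBq.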